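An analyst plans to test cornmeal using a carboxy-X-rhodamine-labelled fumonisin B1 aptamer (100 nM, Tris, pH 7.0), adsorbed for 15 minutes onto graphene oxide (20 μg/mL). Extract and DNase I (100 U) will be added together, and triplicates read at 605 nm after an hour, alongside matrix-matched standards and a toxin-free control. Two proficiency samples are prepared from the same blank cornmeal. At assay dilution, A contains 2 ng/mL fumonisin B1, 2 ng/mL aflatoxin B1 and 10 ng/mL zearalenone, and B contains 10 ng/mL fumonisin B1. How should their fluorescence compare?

Let's start with where the light comes from. Graphene oxide quenches the adsorbed aptamer and partly protects it from DNase I. Fumonisin B1 binding favours release, the nuclease cuts the released aptamer, and the toxin is freed to act again. Within the working range, more fumonisin therefore gives more fluorescence after an hour.

Now we should ask whether the other toxins in A could imitate it. Fumonisin B1 is a long, flexible molecule with an amine and two tricarballylic acid side chains. Aflatoxin B1 is a compact fused-ring compound, and zearalenone is a resorcylic acid lactone. For A to match B, their combined 12 ng/mL would have to stand in for the missing 8 ng/mL of fumonisin. Allowing for their lower molecular weights, that is about 38 nM replacing 11 nM, so they would need roughly 30% of fumonisin's effect per molecule. That is implausible cross-reactivity for such different structures.

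Could they instead push the aptamer off the surface? Both have aromatic rings and can adsorb to graphene oxide. But we have only 12 ng/mL of them against 20,000 ng/mL of sorbent, or 0.06% by mass, and each aptamer is held by many bases at once. Appreciable displacement is very unlikely. Their own fluorescence needs ultraviolet excitation and falls well short of 605 nm, while any background from the cornmeal is shared by both samples and the standards.

We should therefore expect B to be clearly brighter than A. Sample A should read like the 2 ng/mL matrix-matched standard, above the toxin-free control, and B like the 10 ng/mL standard. If the response is linear over that interval, B's signal above the control will be about five times A's, although the ratio of raw readings will be smaller.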